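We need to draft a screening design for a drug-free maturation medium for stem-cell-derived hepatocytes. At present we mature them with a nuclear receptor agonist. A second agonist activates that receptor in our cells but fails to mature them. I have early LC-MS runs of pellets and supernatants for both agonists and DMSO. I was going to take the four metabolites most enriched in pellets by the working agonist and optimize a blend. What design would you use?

A blend built on those four could optimize bystanders while omitting an active metabolite that leaves the cells. Reselect the ingredients first. Prefer those moved up or down by the working agonist against both controls, with the failed agonist matching DMSO. Reintegrate them in the raw supernatant runs without an intensity floor, and favor any that rise outside, even while falling inside. Keep undetectable ones eligible. This selection rule is only lightly tested, so verify maturation and viability with individual dose curves, then combine the successful molecules in a two-level factorial design.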